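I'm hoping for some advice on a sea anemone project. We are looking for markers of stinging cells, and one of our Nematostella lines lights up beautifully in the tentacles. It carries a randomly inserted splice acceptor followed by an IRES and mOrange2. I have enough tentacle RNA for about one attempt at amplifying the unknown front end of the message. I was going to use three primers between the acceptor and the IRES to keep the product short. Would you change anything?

Move all three into mOrange2. Splicing can skip to a cryptic acceptor beside the reporter, deleting your proposed sites while the tentacles still shine.

Measured from the start codon, try antisense primers at 200–300 for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. Sequence surprisingly small bands too. Locate the junction by reading upstream until the cassette match stops, then map only the anemone portion.

This precaution is extrapolated from one mosquito construct. Your own sequence will show which acceptor the anemone uses.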